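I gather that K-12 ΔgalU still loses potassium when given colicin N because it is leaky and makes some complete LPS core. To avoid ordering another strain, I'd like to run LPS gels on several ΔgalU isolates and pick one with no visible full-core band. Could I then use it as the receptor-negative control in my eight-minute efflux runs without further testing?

No, a gel cannot qualify that control. Leakiness is only one possible reason why ΔgalU responds and ΔwaaG does not, since ΔwaaG may instead lose more than glucose, such as core phosphates or OmpF. Full-core bands would support leakiness, but their absence would not exclude it or show that the cells ignore the toxin. Order the transferase mutant ΔwaaF, which gives no efflux in short, low-dose runs and also resists by growth. Test it beside the parent, with and without colicin N, at your dose for eight minutes. Use it once only the treated parent shows toxin-induced release.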